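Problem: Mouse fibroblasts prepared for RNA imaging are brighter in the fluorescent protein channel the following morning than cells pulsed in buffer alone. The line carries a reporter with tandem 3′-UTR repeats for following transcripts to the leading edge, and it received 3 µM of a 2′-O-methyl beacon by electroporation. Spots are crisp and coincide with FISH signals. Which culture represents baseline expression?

Likely cause: The probe may have increased reporter mRNA and protein, possibly by stabilizing the transcript. Take the buffer-only culture as baseline. FISH sees any extra transcripts too, so coincident spots offer no reassurance.

Remedy: Load a 0.05-5 µM series and score the share of FISH spots detected at 5 hours. Detection usually levels off before expression rises, so try 0.4-0.8 µM first. Keep the smallest plateau dose whose RT-qPCR and flow cytometry values match buffer-only cells at readout and 24 hours. Few lines have been characterized, so verify yours.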